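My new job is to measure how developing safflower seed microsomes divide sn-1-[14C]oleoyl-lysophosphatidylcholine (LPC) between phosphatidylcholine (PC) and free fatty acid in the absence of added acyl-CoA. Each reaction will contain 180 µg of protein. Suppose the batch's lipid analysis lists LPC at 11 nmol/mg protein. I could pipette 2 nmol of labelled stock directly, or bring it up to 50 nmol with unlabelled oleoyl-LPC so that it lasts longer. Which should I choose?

Each tube already contains 11 × 0.18, or about 2 nmol, of LPC. The first option matches that pool, and the second is 25 times it. A matched dose makes PC the main product in this material, though some hydrolysis continues. A large excess can make free fatty acid the main product and mask transacylation. That effect is thinly documented and unexplained, so I will check 2, 20 and 50 nmol at the same protein, with heated membranes as the blank.

I can avoid running out of substrate by stopping early, within 16 minutes at 30 °C. The native pool will dilute my label about twofold, but doubling the amounts gives only an estimate, since it assumes that both pools mix fully and react alike.

I should also separate diacylglycerol, a probable product of the new PC, and show totals with and without it. Before calling the PC a transacylation product, I need phospholipase A2 to show substantial sn-2 label.

Unless the split proves stable across doses, I will use 2 nmol and report the dose dependence.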